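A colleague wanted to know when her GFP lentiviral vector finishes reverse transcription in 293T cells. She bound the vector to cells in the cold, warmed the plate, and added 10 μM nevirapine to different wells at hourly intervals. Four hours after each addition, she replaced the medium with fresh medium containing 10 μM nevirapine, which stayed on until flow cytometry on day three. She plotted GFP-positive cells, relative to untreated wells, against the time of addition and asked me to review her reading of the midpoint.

A hasty review would add a recovery lag and so distort a sound time axis. Such a lag matters when nevirapine is removed and the analysis assumes an immediate restart, since cDNA synthesis can stay suppressed for hours afterward. Her replacement medium contained the full dose, however, so nothing was ever asked to restart. Her usual reading stands. She should check that drug added at time zero blocks transduction, then report the addition time giving half the untreated signal as the approximate median time at which successful particles escape nevirapine sensitivity.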